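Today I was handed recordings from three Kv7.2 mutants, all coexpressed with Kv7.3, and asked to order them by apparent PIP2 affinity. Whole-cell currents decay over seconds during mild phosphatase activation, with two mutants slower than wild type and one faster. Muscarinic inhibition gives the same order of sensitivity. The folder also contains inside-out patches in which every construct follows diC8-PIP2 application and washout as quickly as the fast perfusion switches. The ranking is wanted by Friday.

I need to decide whether decay time can stand in for affinity here. It becomes unreliable when a mutation may slow PIP2 exchange in both directions. The current would then lag behind the membrane's lipid level, and a channel needing more PIP2 could appear resistant in both depletion assays. In that situation I would get the direction from basal density and PIP5K rescue.

The patches show no such lag. All the constructs respond to lipid arriving and leaving much faster than the whole-cell currents decay. They should therefore stay near equilibrium as PIP2 falls, and a current that lasts longer belongs to a channel that works at a lower concentration.

I will do the ordinary analysis. For each cell I will measure the time to half decay, compare cells with similar phosphatase expression under the same protocol, and bootstrap the differences between constructs. Longer half-times will rank as higher apparent affinity, with unresolved pairs tied. The muscarinic results can go alongside, and I see no need for new transfections before Friday.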